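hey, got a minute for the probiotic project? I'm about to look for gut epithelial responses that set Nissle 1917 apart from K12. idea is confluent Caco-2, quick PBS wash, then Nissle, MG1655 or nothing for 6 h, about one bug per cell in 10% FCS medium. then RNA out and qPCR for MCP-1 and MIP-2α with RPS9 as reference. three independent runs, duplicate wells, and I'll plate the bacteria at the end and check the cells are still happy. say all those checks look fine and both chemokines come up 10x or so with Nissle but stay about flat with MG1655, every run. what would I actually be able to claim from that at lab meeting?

The obvious reading is that Nissle induces these two chemokine transcripts and MG1655 doesn't under the same conditions. Tenfold in three independent runs is well beyond ordinary qPCR scatter, and your plating and cell checks cover unequal bacterial growth and damaged monolayers.

What could undo it is Caco-2 being a tumour line, with innate sensing that differs from normal epithelium. It responds poorly to LPS, for example. But both strains meet the same cells, so the line can't create a difference unless something really differs between the bacteria. Its peculiarities would matter if you claimed the same tenfold response happens in a person's gut, or that it explains the probiotic benefit. You're looking for responses that separate two strains in a standard epithelial model, and Caco-2 is a reasonable place to find them.

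So the obvious reading holds. At lab meeting you can say, "In confluent Caco-2 cells, six hours with Nissle 1917 at a starting ratio of about one bacterium per cell raises MCP-1 and MIP-2α mRNA roughly tenfold, while MG1655 leaves both near baseline." Show the three runs as your n, with duplicate wells averaged, and put the bacterial counts and cell checks alongside. That's a reproducible, strain-specific chemokine response at the mRNA level, and it gives you two good readouts for working out which feature of Nissle the cells are detecting.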